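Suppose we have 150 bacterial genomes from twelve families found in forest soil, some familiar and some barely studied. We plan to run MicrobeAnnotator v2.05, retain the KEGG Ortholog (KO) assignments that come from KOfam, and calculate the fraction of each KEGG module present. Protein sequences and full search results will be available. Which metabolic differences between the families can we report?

Take out calls from profiles that have no bit score threshold before comparing the families. The reason follows from how a match becomes a module score.

A search scores proteins against family profiles, producing chance matches along with real ones. Normally a hit with score S is accepted when S ≥ T, the profile's threshold. Some profiles built from very few sequences have no T. MicrobeAnnotator v2.05 accepts their hits without a score filter, including many with e-values above 1, a quality of match expected by chance alone. Restricting the list to KOfam leaves all of these in.

For a simple module, completeness is k/n, where k of n steps are filled. A bad hit filling an empty step adds 1/n, which is the whole module when one KO suffices. Expect raised scores in about one module in eight, although the count of near-complete modules barely moves. Totals therefore cannot serve as the check, and you must work from the calls.

1. List the KOs without T in the release used, and intersect that list with your assignments. An empty intersection needs no removal.
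2. Inspect the e-values of any matches and remove those calls.
3. Recalculate completeness from each protein's accepted hit with the lowest e-value. Since true members are discarded too, label changed modules unresolved.
4. If you need those KOs, score each profile against its training sequences and restore only hits reaching the lowest score. Very few return, and their accuracy isn't established, so inspect their alignments.

The opposite error arises when a real family member falls short of an existing T.

5. For each unannotated protein, collect unfiltered hits with S ≥ T/2 and e-value ≤ 1e-5. Assign a KO if all name the same one. These cutoffs work without being known to be optimal. Gains come most often in poorly studied families, and are less well supported than standard calls.

Report differences from the recalculated table, first checking reference alignments, conserved domains and neighboring genes for any that hinge on a short module or rescued call.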